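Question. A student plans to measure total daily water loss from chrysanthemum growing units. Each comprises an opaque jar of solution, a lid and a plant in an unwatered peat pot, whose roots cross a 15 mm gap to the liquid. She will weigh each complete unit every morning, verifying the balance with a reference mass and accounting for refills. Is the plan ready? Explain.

Model answer. Balance drift is the natural concern, but the reference mass would reveal it. The design also has strands linking a liquid to an absorbent solid, and wet strands that touch can shift liquid by capillarity. Three bundled roots can keep peat above 70% water by volume, so assuming dry pots would be wrong, as would equating solution loss with plant uptake.

Her measurement makes neither assumption. Jar, peat and plant are weighed together, so water moving among them leaves the reading unchanged. Any that evaporates from wet peat is properly part of the total she wants.

The plan is ready. She should take daily loss as yesterday's mass, plus any refill, minus today's mass.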